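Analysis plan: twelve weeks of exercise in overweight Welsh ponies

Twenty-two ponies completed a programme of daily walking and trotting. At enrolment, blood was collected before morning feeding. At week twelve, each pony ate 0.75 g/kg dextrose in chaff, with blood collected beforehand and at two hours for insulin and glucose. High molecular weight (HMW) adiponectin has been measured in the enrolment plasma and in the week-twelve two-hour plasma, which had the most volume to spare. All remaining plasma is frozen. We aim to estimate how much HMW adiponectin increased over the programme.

Subtracting enrolment values from the existing final values would credit exercise with the effect of the dextrose meal. An in-feed glucose test can lift HMW adiponectin by roughly 20–50% within two hours, even while total adiponectin appears stable. An ineffective programme could therefore look successful. We will proceed as follows.

1. Confirm from the yard records when each tube was drawn relative to feeding. A resting sample must precede the dextrose and follow at least three hours without hay or concentrates.

2. Assay the frozen week-twelve pre-meal plasma, alongside enrolment aliquots. This is the essential step, because it puts both visits on the same footing. Any HMW-to-total ratio will also come from these tubes.

3. Where that plasma is insufficient, promptly resample the pony under enrolment conditions. Use a separate morning from any glucose test, since the duration of the rise is unknown.

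4. For each pony, calculate the primary outcome as week-twelve resting concentration minus enrolment resting concentration. Report the median change, its confidence interval and a Wilcoxon signed-rank test.

5. Estimate the sampling bias as two-hour concentration minus pre-meal concentration on the same week-twelve morning. Apply a Wilcoxon signed-rank test to these differences, and compare their size with the apparent benefit in the original measurements.

6. Where no final resting value can be obtained, report those ponies separately and state that programme and sampling effects cannot be separated.

We will not divide post-test values by a correction factor. The response varies widely, some animals show no rise, and mares and lighter animals tend to rise more. Nor will we rely on adjustment for insulin or glucose responses, which do not appear to predict it.

At any further visit, we will withhold feed as above, draw HMW adiponectin, insulin and glucose immediately before the meal, and use the two-hour draw for insulin and glucose.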